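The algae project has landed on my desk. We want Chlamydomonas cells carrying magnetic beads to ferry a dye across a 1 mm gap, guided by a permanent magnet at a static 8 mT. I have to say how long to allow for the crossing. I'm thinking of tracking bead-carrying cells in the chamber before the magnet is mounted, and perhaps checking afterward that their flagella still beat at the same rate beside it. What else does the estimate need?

The natural first move is to divide the gap by the speed measured without the magnet. That assumes the field only points the cells, and for at least one cell-driven swimmer it does more. Bull sperm in magnetic caps move about 1.6 times as fast along their paths at 5–10 mT, so field-free recordings miss about 40% of their guided speed. The field may do this by holding the head steadier and changing the form of the stroke.

My beat check wouldn't protect me, either. Those sperm show no clear change in frequency and simply travel farther on each beat.

An alga pulling itself along with two flagella is a long way from a capped sperm, so I could find a similar gain or none. I need a direct comparison.

1. I'll make the magnet removable and confirm 8 mT at the gap. I'll hold temperature constant and image under red light, so that swimming toward or away from the lamp doesn't confuse things.
2. I'll follow about ten loaded cells, each without the field, with it, and without it once more. The final clip will show whether they return to baseline.
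3. I'll start with three-second clips at 500 frames per second and smooth positions over about 0.1 seconds, checking that this removes the beat's jitter while preserving the path.
4. I'll divide smoothed path length by time for path speed, then divide that by the flagellar beat frequency for distance per beat.
5. I'll separately measure progress toward the far side, because a cell can move quickly along a winding path and still arrive late.

A factor of 1.6 would be a reasonable opening guess for something resembling capped sperm, but I won't borrow it for algae. I'll calculate the crossing time as 1 mm divided by the rate of progress at 8 mT, and allow enough extra for the slower cells.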